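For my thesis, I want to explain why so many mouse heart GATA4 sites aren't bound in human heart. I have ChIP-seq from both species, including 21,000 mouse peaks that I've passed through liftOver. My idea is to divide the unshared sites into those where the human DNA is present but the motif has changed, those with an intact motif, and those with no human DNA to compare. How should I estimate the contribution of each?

Add an independent multispecies alignment, such as Ensembl EPO, and assign sites to your last category only when it and liftOver both fail. Pipelines differ in how they seed and filter alignments, so the chains omit some sequence that humans do have. Relying on them would inflate that category and hide sites whose motifs you could have examined.

After matching assemblies, map all 21,000 peaks with liftOver at minMatch 0.1 and with EPO, where one base aligned to a human base is enough. Pool the successes, however similar the two mapping rates look. Set aside those overlapping human GATA4 peaks as conserved, and score motifs in the other placed regions. Then divide each category's count by the total number of unshared sites.

Something like half of the liftOver failures may move, but support for that figure is slim, so tally your own. Check agreement where both sources give a location, examine gene order around several rescues, and recalculate with more aligned bases required. Label the final category "not alignable by either method".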